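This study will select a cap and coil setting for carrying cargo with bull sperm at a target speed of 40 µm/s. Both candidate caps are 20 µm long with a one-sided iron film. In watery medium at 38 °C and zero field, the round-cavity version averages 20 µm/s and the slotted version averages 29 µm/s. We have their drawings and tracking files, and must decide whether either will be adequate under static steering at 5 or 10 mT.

Most analysts would first put the cap geometry into a resistive force model, prescribe a beat, and reject both designs. Such a model credits steering with only a few percent more speed. A living flagellum responds to head restraint, however, and the gain can be around 60%, probably through an altered waveform.

Our planning values will be 1.6 times the zero-field speeds: 32 µm/s for the round cavity and about 46 µm/s for the slot. We will prioritize the slot at 5 mT, expecting little benefit from 10 mT.

Because the factor is not widely tested and the mechanism is inferred, acceptance will require direct measurement. Both designs will be imaged at each field, including zero, using 500 frames per second for three seconds. We will report speed after 0.1-second smoothing, frequency from flagellar curvature, and speed divided by frequency. This separates a cavity's effect on beat rate from the field's effect on distance per beat.

Controls will comprise on–off switching within single tracks and drift checks on unoccupied caps. A design passes if its progress along the commanded direction reaches 40 µm/s.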